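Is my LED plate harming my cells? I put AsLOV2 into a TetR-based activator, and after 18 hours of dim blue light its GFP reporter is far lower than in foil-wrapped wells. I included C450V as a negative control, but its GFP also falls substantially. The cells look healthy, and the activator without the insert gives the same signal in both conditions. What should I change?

Your insert-free control argues against phototoxicity, so C450V is probably still switching. With overnight exposure it can retain a roughly twentyfold response, possibly through flavin photoreduction. Replace it with Q513L (full-length phototropin numbering), which disrupts the relay to the Jα helix. Repeat your 18-hour exposure alongside the parent and calculate (dark − background)/(light − background), using plain cells as background. Look for a ratio near one, with GFP close to the parent's dark level. Do check both, because labs report mixed results and Q513L may not lock every fusion.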